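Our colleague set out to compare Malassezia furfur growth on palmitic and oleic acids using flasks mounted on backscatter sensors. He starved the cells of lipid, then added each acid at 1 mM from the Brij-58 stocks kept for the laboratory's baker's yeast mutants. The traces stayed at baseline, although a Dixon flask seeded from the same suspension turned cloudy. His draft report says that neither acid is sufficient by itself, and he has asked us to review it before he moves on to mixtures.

Repeat the run with 1% Tergitol NP-40 in place of Brij-58. The baker's yeast recipe does not transfer to starved M. furfur, which fails to grow in Brij on either acid yet grows efficiently on both in Tergitol. Flat traces are therefore expected whichever instrument records them. His Dixon flask shows that the inoculum was alive, which points to the carrier.

He should not spend time reducing the Brij, as the failure persists down to 0.001%. Nor should he drop the starvation to obtain a signal, because that signal could come from rich-medium lipid.

For the repeat, he should proceed as follows.

1. Obtain Tergitol NP-40, checking that the bottle is not Nonidet P-40. Dissolve each acid to 10 mM in a warm 10% solution and filter. Warm the palmitic stock again on the day.
2. Lift fresh colonies off modified Dixon agar into Tween-free water. Incubate them at around 5 million cells per ml in minimal medium free of lipid and detergent, shaking at 33°C for three days. Most will remain viable.
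3. For a 20 ml culture, combine 16 ml of minimal medium with 2 ml of stock and 2 ml of cells.
4. Add three control flasks. Tergitol alone should give no growth, Dixon medium should revive the cells in roughly a day, and Tergitol plus ox bile at 2 g/l should outgrow either acid.
5. Log the signal every hour for 72 hours while shaking at 33°C. Correct each trace with an uninoculated flask holding the same supplement.
6. Examine samples microscopically, since palmitic acid aggregates also scatter light.

The two acids should give similar curves. Why Brij fails is unresolved, and the evidence for this species comes from a single strain, so he should run Brij flasks with and without palmitic acid alongside. The draft's conclusion should be withheld until then.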